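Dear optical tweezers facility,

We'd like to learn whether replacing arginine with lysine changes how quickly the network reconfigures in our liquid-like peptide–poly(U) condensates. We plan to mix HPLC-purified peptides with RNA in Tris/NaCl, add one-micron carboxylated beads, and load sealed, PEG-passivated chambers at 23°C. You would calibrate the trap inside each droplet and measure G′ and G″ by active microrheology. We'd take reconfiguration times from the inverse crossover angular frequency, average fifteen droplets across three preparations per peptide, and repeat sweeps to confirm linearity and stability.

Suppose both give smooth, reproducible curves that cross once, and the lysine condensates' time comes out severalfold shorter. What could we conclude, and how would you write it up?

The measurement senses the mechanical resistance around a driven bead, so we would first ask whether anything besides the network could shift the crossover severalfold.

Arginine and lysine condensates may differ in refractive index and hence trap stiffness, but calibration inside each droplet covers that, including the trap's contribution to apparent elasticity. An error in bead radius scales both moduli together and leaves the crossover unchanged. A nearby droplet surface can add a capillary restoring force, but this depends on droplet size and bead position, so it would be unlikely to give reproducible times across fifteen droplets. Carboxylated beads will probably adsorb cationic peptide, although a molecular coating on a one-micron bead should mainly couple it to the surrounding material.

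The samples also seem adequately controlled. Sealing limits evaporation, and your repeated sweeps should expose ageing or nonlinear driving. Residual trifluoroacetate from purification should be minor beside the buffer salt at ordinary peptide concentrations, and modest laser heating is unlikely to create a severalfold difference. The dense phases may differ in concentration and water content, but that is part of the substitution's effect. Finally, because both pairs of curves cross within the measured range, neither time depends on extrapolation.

What remains untested is the step from an accurate crossover to a reconfiguration time. That step assumes one dominant relaxation process. What happens if the chains also relax quickly by changing shape, as flexible RNA well might? At frequencies where the network is already elastic, that fast motion still adds to G″ while contributing little to G′. It pushes the crossing to higher frequency, and once its viscosity exceeds roughly a quarter of the slow mode's, the inverse crossover lies nearer the fast time. The curves can still be smooth, reproducible and cross only once.

Changing arginine to lysine alters binding to RNA, so it could change the weights of these modes as well as their times. You might then be comparing network rearrangement in one condensate with chain motion in the other, and even the ranking could be wrong. The crossings alone cannot tell us whether that has happened.

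We would keep the measurements and fit G′ and G″ jointly to one and two Maxwell modes, using two where the fit justifies it. We would report the slowest time as the reconfiguration time, with bootstrapped uncertainty, after checking that its inverse lies within the sweep. Until those times are compared, we would write: "Lysine substitution shortened the crossover time severalfold, but its effect on network reconfiguration remains unresolved."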